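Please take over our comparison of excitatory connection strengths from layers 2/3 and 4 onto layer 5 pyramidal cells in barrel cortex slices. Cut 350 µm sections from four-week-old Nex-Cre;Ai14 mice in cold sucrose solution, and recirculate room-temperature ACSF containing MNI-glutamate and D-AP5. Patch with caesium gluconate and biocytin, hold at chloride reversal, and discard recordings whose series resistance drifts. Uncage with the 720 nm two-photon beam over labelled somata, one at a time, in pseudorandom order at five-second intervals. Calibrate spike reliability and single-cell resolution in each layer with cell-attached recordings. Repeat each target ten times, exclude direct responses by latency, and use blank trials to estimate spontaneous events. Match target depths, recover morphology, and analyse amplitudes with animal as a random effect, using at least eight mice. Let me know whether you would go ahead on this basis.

Comparing these pathways requires that a flash recruit one excitatory neuron with known reliability in either layer. Layer 4 cells are smaller and more tightly packed than layer 2/3 pyramids, so identical illumination need not produce identical firing or spatial selectivity. D-AP5 also removes the NMDA contribution to that drive. These would be serious concerns with borrowed settings, but cell-attached calibration in each layer tests spiking and resolution directly. Nex-Cre labelling suits both populations because it marks cortical excitatory neurons, including spiny stellate cells.

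The cage itself deserves attention, since MNI-glutamate antagonizes GABA-A receptors at concentrations used for two-photon work. That would undermine measurements of inhibition and could encourage network firing. Here, however, the measured currents are excitatory, NMDA receptors are blocked, and single cells are stimulated five seconds apart. Recurrent recruitment should be limited, and bursting would be apparent during calibration. Any gradual change in the recirculating bath is spread across targets by pseudorandom ordering.

Layer 5 apical dendrites pass through both source layers, so some flashes will stimulate the recorded cell directly. Those currents begin almost immediately, whereas synaptic responses must await a presynaptic spike, making latency a reasonable discriminator. Repeated trials and blanks then help separate connections from spontaneous events. Holding at chloride reversal minimizes inhibitory contamination, while caesium and series resistance monitoring improve the recording. Distal inputs will still be attenuated, but that is acceptable when strength means the current measured at the soma.

Slicing may sever more of the longer projections from layer 2/3. This chiefly affects how many connections are found, and matched depths with recovered morphology provide reasonable protection for an amplitude comparison. Room temperature alters release and kinetics, but both pathways share that condition.

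None of these risks appears large enough to justify altering the design, and the work should go ahead as planned. Confidence is reasonably high that it will fairly compare the somatic strengths of detectable excitatory connections under these slice conditions.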